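Poor attachment of foreign sugars to a protein in *E. coli* K-12 looks like a weak pathway. The host's leftover surface-sugar genes can be responsible, however, possibly by diverting precursors, even though it makes no such coat itself.

Likewise, a strongly phosphorylated substrate suggests an active kinase, although some phosphate may predate the assay, probably added by the bacteria that made the protein. In each case a supposedly neutral host contributes something.

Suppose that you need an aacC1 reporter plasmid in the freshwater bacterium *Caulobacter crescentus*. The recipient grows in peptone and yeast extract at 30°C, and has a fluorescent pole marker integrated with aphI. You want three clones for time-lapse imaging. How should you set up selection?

Here the host is presumed neutral towards gentamicin. Any protection from its resident marker would pass for plasmid uptake, wasting imaging sessions on empty clones. In *Borrelia burgdorferi*, PflgB-aphI can raise the inhibitory concentration from 20 to 80 µg/mL, perhaps through enzyme cross-reactivity, so at least 80 replaces the usual 40. For *Caulobacter*, this is only grounds to check. Since the resident marker is being kept, adjust the dose.

1. Test twofold gentamicin dilutions on the actual recipient, an unmarked strain and an aacC1 carrier, in your selection medium.
2. Choose a dose at or above the recipient's inhibitory concentration and well below the carrier's.
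3. Run a no-DNA control at equal density throughout selection, and confirm clones by PCR.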